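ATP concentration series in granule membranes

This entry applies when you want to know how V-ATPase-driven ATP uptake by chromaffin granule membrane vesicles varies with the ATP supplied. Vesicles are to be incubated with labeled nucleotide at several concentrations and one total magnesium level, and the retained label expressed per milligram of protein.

1. Assign chloride separately to each ATP level. For bovine vesicles at pH 7.0 with 5 mM magnesium acetate, go from about 5 mM KCl at 1 mM ATP toward 20 mM at 8 mM. The optimum rises with ATP, so constant chloride confounds the series.

2. Avoid overshooting. Uptake drops steeply beyond the peak, although most of the membrane potential signal remains.

3. Regenerate with 0.5 mM creatine phosphate and 10 units of creatine kinase per 0.5 ml. Phosphoenolpyruvate halves uptake at around 20 µM.

4. Balance salts with potassium acetate or gluconate, up to 0.1 M. Millimolar sulfate and phosphate inhibit.

5. For other preparations, buffers or magnesium levels, locate the peak, since it can lie elsewhere. Test 0, 2, 5, 10, 20, 50 and 100 mM chloride in triplicate at both ATP extremes, subtracting blanks with 1 µM concanamycin B. A curve with negligible uptake throughout settles nothing. Keep one level if it is near both peaks, and otherwise set chloride for each ATP concentration.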